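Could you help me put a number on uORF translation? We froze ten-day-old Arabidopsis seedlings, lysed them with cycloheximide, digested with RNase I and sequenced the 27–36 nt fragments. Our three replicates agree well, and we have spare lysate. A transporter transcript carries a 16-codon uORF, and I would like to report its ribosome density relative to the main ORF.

Use the spare lysate, because your present ratio is probably low, though perhaps only slightly. Ribosomes with a vacant A-site protect about 21–25 nt, below your gel slice. These footprints occur despite cycloheximide, and their share varies by lab, from the usual minority to roughly half. They can be enriched near start codons and, on one lab's evidence, at stops and in leaders. That describes nearly all of your uORF but little of the main ORF. Replicates agree because they share the loss.

1. Titrate RNase I so that gradients retain monosomes and disomes. Excise 20–38 nt and 50–75 nt, respectively.
2. Define short and long classes by plotting both read ends around stop codons, and confirm that the short reads are periodic.
3. Calculate reads per codon in both ORFs for short, long and combined footprints.
4. Divide the combined uORF-to-main-ORF ratio by the long-only ratio to measure your bias.
5. Examine disomes separately for queuing at the uORF stop.

The uORF bias has not been tested directly and other labs' results are mixed, so let step 4 decide how much it matters.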